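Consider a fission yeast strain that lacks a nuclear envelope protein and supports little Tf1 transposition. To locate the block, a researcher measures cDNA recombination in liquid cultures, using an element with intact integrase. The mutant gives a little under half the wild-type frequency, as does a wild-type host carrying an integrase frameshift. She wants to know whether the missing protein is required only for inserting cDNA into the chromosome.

These equal frequencies do not support that conclusion. Integrase helps cDNA recombine even when it cannot insert it, possibly by protecting the cDNA, although that mechanism is unproven. The frameshift forfeits this help. A host that failed only at insertion would keep it and should recombine at roughly two-thirds of the wild-type frequency.

The researcher should repeat the assay with several active-site mutants that make normal amounts of integrase but cannot integrate. Their mean frequency relative to wild type is B, and their variability guides a cutoff just beneath it. She then divides her strain's relative frequency, R, by B. With R a little under half and B near two-thirds, about a third of the expected recombination is missing. The defect cannot be called integration-specific.

She should next measure Gag and integrase, setting the strain aside if either is halved or worse, and examine mature cDNA on a DNA blot. Normal amounts would still leave nuclear import and recombination itself as suspects. An accompanying integration defect remains possible, especially if transposition is far more impaired than recombination.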